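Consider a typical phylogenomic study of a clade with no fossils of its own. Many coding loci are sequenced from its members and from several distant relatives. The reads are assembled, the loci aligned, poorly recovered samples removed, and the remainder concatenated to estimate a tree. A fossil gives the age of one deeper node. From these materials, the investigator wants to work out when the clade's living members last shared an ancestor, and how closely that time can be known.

The decisive step is to repeat the dating under different alignments and sample filters, as tracing the age back to its inputs shows.

A node's depth, in substitutions per site, equals its age multiplied by the average rate beneath it. Let the crown have depth c and the calibrated node have depth k and age A. If rates are similar, they cancel:

crown age ≈ A × c/k.

Penalized likelihood relaxes the equal-rate assumption but still relies on these depths. Now let a processing change multiply c by u and k by v. The age is multiplied by about u/v. Distant outgroups contribute mainly to k, and incomplete samples are unevenly distributed, so u and v need not match. None of this requires a different topology. Bootstrap replicates all descend from one processed matrix, so they can cluster tightly around a displaced value.

Exposing u/v therefore requires varying the processing:

1. Align identical loci and samples at least twice, once with a codon-aware method. Include the original pipeline in any reanalysis.
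2. Filter each alignment at three thresholds suited to recovery, such as 15%, 50% and 80% of genes per sample, preserving the taxa that define c and k.
3. With A constant, re-estimate branch lengths, cross-validate treePL smoothing and date bootstraps for each version.
4. Analyze organellar genomes separately, treating slow, patchy mitochondrial genes warily.
5. For non-overlapping intervals, compare c/k, inspect outgroup alignments and long terminal branches, isolate each processing change, and repeat on shared taxa.
6. Vary A and the clock model for the preferred version and both extremes.
7. List every age and interval, justify the preferred one by data quality, and present the defensible span as a sensitivity range.

The age can change by tens of percent, although evidence on typical shifts is sparse and these runs cannot establish which age is true. Calibrations that tightly bracket the crown should leave less room for movement.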